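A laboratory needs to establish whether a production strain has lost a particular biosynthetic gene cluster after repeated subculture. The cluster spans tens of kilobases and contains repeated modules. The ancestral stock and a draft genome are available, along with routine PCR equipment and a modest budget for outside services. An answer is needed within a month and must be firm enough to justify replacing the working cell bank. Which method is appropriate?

Use outsourced long-read whole-genome sequencing of both the working bank and the ancestral stock. Long reads resolve repeated modules and show deletion boundaries, whereas PCR can miss partial losses and short reads map ambiguously.

- Send high molecular weight DNA from minimally passaged cultures for Nanopore or PacBio HiFi sequencing at 50 to 100-fold coverage. This typically takes one to two weeks and a few hundred dollars per sample.
- Assemble the ancestor from long reads alone, polishing with short reads if needed. At extreme GC, short-read-first hybrids can omit clusters that Illumina covers poorly. This is not universal, so check any apparent absence against raw long reads.
- Map both read sets to that assembly. Missing coverage plus reads spanning a new junction establishes deletion, while reduced coverage suggests a mixed population.
- Confirm by PCR across the junction and at unique cluster sites in about 20 colonies, with ancestral and housekeeping controls.

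If the cluster is intact, look for point mutations and compare product titres before replacing the bank.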